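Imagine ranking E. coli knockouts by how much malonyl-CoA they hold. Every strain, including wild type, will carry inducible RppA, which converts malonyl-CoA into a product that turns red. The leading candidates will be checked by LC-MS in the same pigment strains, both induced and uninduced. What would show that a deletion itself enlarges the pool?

Each measured pool equals the reporter-free pool times a reporter factor. Therefore:

Measured ratio = reporter-free ratio × (knockout factor / wild-type factor).

LC-MS leaves those factors in place, and omitting inducer need not remove them, since promoters leak. With a heme-consuming sensor, they can differ enough to reverse a comparison, and RppA could plausibly do the same.

Removing the reporter makes both factors one. So grow each leading knockout and wild type with empty vector, match medium and harvest, and measure malonyl-CoA per biomass by LC-MS. Rank the candidates by those knockout-to-wild-type ratios.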